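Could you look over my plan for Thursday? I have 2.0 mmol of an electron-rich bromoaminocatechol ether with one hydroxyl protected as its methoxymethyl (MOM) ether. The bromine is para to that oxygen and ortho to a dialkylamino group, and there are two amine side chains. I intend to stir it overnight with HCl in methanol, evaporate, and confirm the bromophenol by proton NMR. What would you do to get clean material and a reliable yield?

Change the acid to HBr. With this substrate, methanolic HCl replaces some of the bromine with hydrogen and some with chlorine. Your NMR could look reassuring, because the chloride has the same aromatic splitting pattern as the bromide. HCl works well on the isomer with bromine meta to the emerging hydroxyl and para to methoxy, but that procedure does not carry over to yours.

Generate the HBr from acetyl bromide in a fume hood. Dissolve your 2.0 mmol in about 20 mL of methanol and cool it to −60 °C. Add 8.0 mmol of acetyl bromide, which is 4 equivalents, going slowly because the reaction gives off heat. Stir cold for 30 minutes and then at room temperature for 12 hours. Evaporate under vacuum to collect the salt.

Expect a purity of about 95% or better, though a trace of debrominated material could remain. Your compound comes out as a trihydrobromide, so the free-base formula weight would inflate the yield. Confirm the composition by elemental analysis and calculate the yield from the salt's formula weight.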